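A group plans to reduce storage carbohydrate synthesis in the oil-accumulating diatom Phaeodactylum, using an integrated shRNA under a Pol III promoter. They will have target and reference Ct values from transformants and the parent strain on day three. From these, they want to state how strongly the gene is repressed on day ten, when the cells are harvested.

Let C(t) be normalized target mRNA in the parent at culture age t, and S(t) the same quantity in a transformant. Knockdown is K(t) = 1 − S(t)/C(t). With efficient PCR, each cycle doubles the product, so K(t) = 1 − 2^(−ΔΔCt(t)), where ΔΔCt is target minus reference Ct in the transformant, less that difference in the parent.

Thus K(10) equals K(3) only if S/C stays constant. Integration keeps the cassette present, but target transcription and silencing activity remain free to change. Knockdown can fade with age in Schizochytrium, another oil-storing microbe, which makes fading a risk to check in this diatom.

Nothing in K(3) specifies the later change, which could be zero, so no fixed multiplier follows. Measure S and C together on days three, six and ten, using three independent transformants and a reference stable across those phases.

Should an important decline appear, compare the construct with and without fission yeast RNA-dependent RNA polymerase, which can steady silencing in Schizochytrium. Report the measured K(10) as repression at harvest.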